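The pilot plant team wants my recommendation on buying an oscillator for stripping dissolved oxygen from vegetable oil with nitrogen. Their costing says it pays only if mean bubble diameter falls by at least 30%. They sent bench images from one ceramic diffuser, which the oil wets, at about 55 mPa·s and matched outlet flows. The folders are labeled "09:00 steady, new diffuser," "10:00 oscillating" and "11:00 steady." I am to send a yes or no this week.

These images come from pores whose condition depends on what has already flowed through them. At nine, the ceramic had known only steady gas. At ten, reverse pulses were probably drawing oil inside. By eleven, it could have been making steady bubbles about a third smaller, a change that can last half an hour or until drying.

Averaging the two steady folders looks like sensible drift correction, but it could make me reject a worthwhile purchase. The plant without an oscillator corresponds to nine o'clock.

I will confirm that nobody tested the oscillator through the diffuser beforehand, then extract settled number-mean diameters S, O and P in time order. My recommendation is yes if 1 − O/S clears 0.30 after allowing for scatter and drift projected from the first folder alone. I will list 1 − P/S separately as apparent carryover.

This is one run, and I have little evidence about such memory in vegetable oil. If the decision is close, I will request a repeat with cleaned, dried equipment and a steady-only morning for comparison.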